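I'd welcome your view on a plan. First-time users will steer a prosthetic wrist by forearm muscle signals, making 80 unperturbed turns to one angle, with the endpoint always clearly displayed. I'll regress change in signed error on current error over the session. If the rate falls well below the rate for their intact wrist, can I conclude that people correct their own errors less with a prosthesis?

Most reviewers would ask whether users can perceive their misses, but your display takes care of that.

I'd look instead at fitting one line across a change in behaviour. A minority of observations from another state can overwhelm the rest. Trained mice, for instance, can appear to repeat wrong choices because inattentive spells contribute so many errors, even though attentive mice tend to switch.

Your other state is learning how muscle effort maps to rotation. In cursor reaching, that produces large errors of one sign and lowers the rate. I suspect it will here too, so you could blame the prosthesis for simple inexperience.

Measure correction only after acquisition. For each person and wrist, extend a window backward from the final ten turns, adding one at a time, and keep the one whose robust mean error has the narrowest 95% confidence interval. Plot it, since the rule returns a window even if learning never finishes. If it is flat near zero, refit robustly there. A gap caused by acquisition should shrink.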